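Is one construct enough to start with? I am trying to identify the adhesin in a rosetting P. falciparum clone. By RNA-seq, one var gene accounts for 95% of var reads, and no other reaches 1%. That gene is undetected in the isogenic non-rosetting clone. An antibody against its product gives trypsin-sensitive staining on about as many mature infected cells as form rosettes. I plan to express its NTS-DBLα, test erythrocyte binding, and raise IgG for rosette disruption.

Best answer: Yes, go ahead. Exclusivity and staining can mislead when selection enriches two or more abundant var transcripts, because one product may be a passenger displayed beside the real adhesin. That situation calls for testing them all together. Your clone has one transcript at 95% and nothing else above trace level, so there is no abundant rival to test. Run your binding assay with known rosetting and non-rosetting domains, and include IgG against an irrelevant variant in the disruption assay. If both results agree with the staining, assign the adhesin.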